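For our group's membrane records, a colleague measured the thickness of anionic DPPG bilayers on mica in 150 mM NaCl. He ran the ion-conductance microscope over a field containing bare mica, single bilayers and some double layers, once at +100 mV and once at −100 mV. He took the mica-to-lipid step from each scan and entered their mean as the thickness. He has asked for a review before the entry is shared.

Remeasure the step from the first bilayer to the second, and enter that value. Those surfaces carry the same charge, so the pipette's standoff cancels. It does not cancel between DPPG and mica. Standoff peaks near zero charge and decreases for either sign, so a strongly anionic bilayer can look too thin at both biases, and therefore in their mean. The difference between the original readings measures charge contrast. If the entry needs height above mica itself, use atomic force microscopy at about 100 pN or a modelled standoff correction.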